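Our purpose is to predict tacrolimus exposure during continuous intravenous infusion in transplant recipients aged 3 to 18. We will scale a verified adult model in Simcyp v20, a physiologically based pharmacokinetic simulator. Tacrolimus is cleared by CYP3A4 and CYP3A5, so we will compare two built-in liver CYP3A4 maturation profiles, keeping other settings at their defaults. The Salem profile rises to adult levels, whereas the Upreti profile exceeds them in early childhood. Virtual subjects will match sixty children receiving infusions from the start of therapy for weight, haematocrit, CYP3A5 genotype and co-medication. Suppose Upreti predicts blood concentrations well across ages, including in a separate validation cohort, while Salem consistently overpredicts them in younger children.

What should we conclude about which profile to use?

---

During continuous infusion, tacrolimus concentration approaches the infusion rate divided by clearance. Overprediction in younger children therefore suggests that Salem gives them too little clearance, and the higher early CYP3A4 activity in Upreti corrects the error in the expected direction. With oral dosing, absorption and intestinal metabolism could produce a similar discrepancy, but intravenous delivery bypasses absorption and first-pass loss.

Blood binding could also imitate a maturation effect. Tacrolimus partitions heavily into red cells, so a lower haematocrit raises whole-blood clearance and lowers measured concentrations. However, haematocrit is matched, as are weight, CYP3A5 genotype and co-medication, which are the other obvious sources of an apparent age trend. Because the children receive infusions from the start of therapy, there is no earlier oral dosing to carry over, and no selection of patients switched after oral treatment failed. Early concentrations depend partly on distribution volume, but both simulations share those assumptions and begin from a verified adult model.

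Chance agreement is another possibility with sixty children spread over fifteen years of age. Yet the comparison involves only two fixed profiles, leaving little room for overfitting, and good performance across ages in a separate cohort makes luck an unlikely explanation.

Upreti could still be compensating for an imperfect default, such as liver size or plasma binding in young children. Clearance depends on the product of several such quantities, so blood concentrations cannot identify enzyme maturation uniquely. That would matter for a claim about true CYP3A4 abundance or for predictions of another drug. The stated purpose is to predict the same drug, by the same route, in the same age range as the validation. Any compensation that holds across both cohorts would be expected to hold in that use too.

Use the Upreti profile for predicting tacrolimus exposure during continuous intravenous infusion in transplant recipients aged 3 to 18. The supposed results would support that choice with good confidence, and the work can proceed as planned.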